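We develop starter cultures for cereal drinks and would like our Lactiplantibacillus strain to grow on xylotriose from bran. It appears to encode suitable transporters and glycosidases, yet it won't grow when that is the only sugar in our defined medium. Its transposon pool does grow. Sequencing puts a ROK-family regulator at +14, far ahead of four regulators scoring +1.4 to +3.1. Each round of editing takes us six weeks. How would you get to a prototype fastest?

Use your first six weeks to work on three strains in parallel: the ROK deletion, a deletion of one well-chosen runner-up, and the double.

The reason is that +14 measures relative enrichment, about log2(final/initial abundance) against a typical gene. When almost nothing else divides, a very poor grower earns a spectacular number. Uptake might be released, for example, while a second repressor still limits sugar breakdown. Your mutants carry one disruption apiece, so the table cannot reveal the benefit of lifting both restrictions.

Here is the order I would follow.

1. Before cloning, grow the pool on xylotriose, xylobiose, xylose and arabinose, with glucose as the control. Adjust the panel so that the parent handles some sugars easily and others badly.

2. Count any regulator as a candidate if its xylotriose fitness exceeds 1 and its t-score exceeds 4.

3. Look for a candidate that becomes a strong hit on a related sugar without doing so on glucose.

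4. Check its neighboring operon and its homologs' known targets. If it scores positively where adjacent catabolic genes score negatively, it likely represses them. Prefer targets that complement those of the ROK protein.

5. Work out the pathway from sugars the parent ferments, as the ROK mutants' dominance may hide enzyme requirements on xylotriose.

6. Start all three in-frame constructs, setting aside candidates without such support. Finish the double even if neither single grows, since that is just what two separate blocks could cause.

7. Record replicated growth curves for the three strains and the parent on each sugar. Select on lag, rate and final density, checking that no other sugar has suffered.

8. Assay individual sugars as they disappear from bran extract. Retain the pure-sugar curves, because the extract may contain inducers.

The evidence for this approach is slim, and it assumes that your annotated enzymes really work. Should one deletion perform as well as two, make that your prototype.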